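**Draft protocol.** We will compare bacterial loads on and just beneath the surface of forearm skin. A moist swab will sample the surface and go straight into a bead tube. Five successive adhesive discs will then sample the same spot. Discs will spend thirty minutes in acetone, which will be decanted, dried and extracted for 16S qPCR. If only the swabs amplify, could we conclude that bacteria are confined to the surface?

**Comments.** One collector enters the extraction, while the other is represented only by its washings. When just one side of a comparison passes through an extra stage, any loss there masquerades as a difference between the samples. Here every deeper sample takes the longer route, so poor recovery would create the very depth pattern that you propose to report.

There is reason to suspect such a loss. Fungal spores on adhesive PCR film can yield no qPCR signal after an acetone or ethanol soak and extraction of the residue. Yet beating the film itself roughly matches pipetted spores, if its adhesive stays whole. The failure is unexplained, and bacteria on skin discs need their own test.

1. Dry a tenfold bacterial series onto discs, and reserve identical aliquots without discs.
2. Process half of the discs as drafted. Fold the rest loosely into bead tubes with 800 µL of lysis buffer.
3. Beat all extractions, including unused discs, at 4.5 m/s for two sets of three 45-second cycles, icing after each set.
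4. Inspect the adhesive. If it sheds clumps, test another brand.
5. Extract the study discs directly if beaten discs give about as many copies as the reserved aliquots.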